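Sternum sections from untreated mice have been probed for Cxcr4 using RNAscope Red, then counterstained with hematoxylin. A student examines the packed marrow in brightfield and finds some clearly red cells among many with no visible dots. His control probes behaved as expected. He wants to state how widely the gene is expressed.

The red precipitate fluoresces, so dots hidden among dark marrow nuclei can still be detected.

Why might his present count mislead?

Brightfield favors strong expressers and loses dots in small, crowded cells, so he has probably underestimated how widespread expression is.

How should he count instead?

He should image the same fields through a TRITC/Cy3 filter, overlay them on brightfield, and tally each cell's fluorescent dots.

When may he write "not detected"?

He may do so once a cell's fluorescence falls below the threshold from an identically imaged negative control, with RNA preservation confirmed.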